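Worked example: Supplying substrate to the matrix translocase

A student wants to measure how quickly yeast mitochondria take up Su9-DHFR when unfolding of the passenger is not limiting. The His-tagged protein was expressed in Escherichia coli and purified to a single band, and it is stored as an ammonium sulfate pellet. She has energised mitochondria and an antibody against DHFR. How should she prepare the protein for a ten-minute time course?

A rate measured hastily with protein redissolved in plain buffer would include the time needed to unfold DHFR, and could understate the speed of translocation. The student should dissolve the pellet in 8 M urea, as is customary.

Denaturation can be counterproductive when a strong presequence such as Su9 has been translated in reticulocyte lysate, probably because the treatment removes targeting factors acquired there. Her protein was purified from bacteria, so it has no such partners to lose.

She warms the mitochondria for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. She then dilutes the urea stock about fiftyfold directly into the suspension and mixes at once, leaving little time for refolding or aggregation. At each time point, she dilutes a sample tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

After digestion with proteinase K (100 µg/ml, 30 minutes on ice), she blots for mature DHFR. A control without membrane potential reveals any resistant external protein. The early slope of the corrected signal gives the rate.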